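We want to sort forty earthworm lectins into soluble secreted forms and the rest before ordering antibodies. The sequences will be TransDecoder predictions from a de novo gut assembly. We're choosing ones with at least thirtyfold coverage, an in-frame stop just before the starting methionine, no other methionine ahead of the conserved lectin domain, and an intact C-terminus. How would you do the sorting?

You will be judging a position-dependent feature on sequences whose beginnings were assigned automatically. That can mislead when surplus sequence at the front shifts the feature inward. With TransDecoder, an overly early start can make Phobius read a signal peptide as a membrane helix.

For that to happen, though, the true start must lie downstream of the assigned one. Your upstream stop rules out translation from the transcript's edge, and only one methionine is available before the conserved domain. Starting at a later one would cut into the lectin itself, so there is no spurious extension to remove.

Run Phobius once on the sequences as they stand. Take those with a signal peptide and no transmembrane helix as your soluble secreted candidates, and choose antibody targets from that list.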